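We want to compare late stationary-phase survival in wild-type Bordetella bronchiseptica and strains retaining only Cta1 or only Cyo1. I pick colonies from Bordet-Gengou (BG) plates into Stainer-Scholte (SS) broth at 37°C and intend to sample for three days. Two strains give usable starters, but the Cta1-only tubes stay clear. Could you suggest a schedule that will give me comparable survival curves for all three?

The natural first move is to scrape in more cells or wait for a suppressor, but then you would compare survival across different histories or genotypes. The Cta1-only strain fails in SS broth directly from BG, yet grows nearly normally after passage on SS agar. This observation is qualitative and unexplained, so confirm it by inoculating equally from both agars.

1. Streak the Cta1-only stock on BG for 72 hours, starting wild type a day later and timing the Cyo1-only plate to match.
2. Restreak all three once on SS with 1.5% agar and your broth supplement. This is the essential step. Check daily, allowing two to three days.
3. Grow three single-colony broth starters per strain, then dilute each to an OD600 of 0.1.
4. Count viable cells on SS agar at stationary-phase entry, around 12 to 18 hours, and again at 30, 48 and 72 hours.
5. Divide each later count by that culture's entry count.

Use those fractions as your survival curves, because OD600 changes little while the cells die.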